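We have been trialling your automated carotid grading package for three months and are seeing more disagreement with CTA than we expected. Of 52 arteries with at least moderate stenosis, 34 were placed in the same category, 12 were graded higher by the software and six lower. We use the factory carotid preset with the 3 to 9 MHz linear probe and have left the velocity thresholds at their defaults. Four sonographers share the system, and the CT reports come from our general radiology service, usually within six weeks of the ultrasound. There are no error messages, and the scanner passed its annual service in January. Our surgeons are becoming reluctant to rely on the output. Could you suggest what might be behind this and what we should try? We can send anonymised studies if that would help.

The likeliest explanation is a mismatch in grading criteria. Your 65% agreement is not unusual for duplex against routine CTA, and 12 higher versus six lower is too few to establish bias. We suggest checking these in order:

1. Compare the definitions. The widely used 125 cm/s threshold for 50% stenosis tends to overcall, and IAC now recommends 180 cm/s. Check your configured thresholds and confirm that both services use NASCET and identical categories.

2. Have one radiologist remeasure the CTAs blind, ideally all 52. Routine reports often rely on visual estimates, and calcium can exaggerate narrowing.

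3. Review the 18 discordant scans by sonographer. Look for angles above 60 degrees, jets missed behind calcium and automatic traces following noise. Contralateral occlusion can also raise velocities.

4. If overcalls remain, measure total lesion length on CTA. In stenoses of at least 50%, longer lesions (from about 7 mm) may give higher velocities for the same lumen area and so be overgraded. This may not hold everywhere, so check whether your overcalled lesions are longer than the concordant ones.

The quickest test is to have a senior sonographer grade those 18 manually using the same thresholds. If the manual grades match CTA, suspect the automation. If they match the software, look at thresholds, acquisition and CT reading.

Please do send the anonymised studies, with spectral traces, CT reports, software version and a few concordant cases. Meanwhile, have a sonographer confirm every grade, and corroborate those that determine surgery. Validate any revised thresholds on fresh cases, and show your surgeons how many disagreements would actually have changed management.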